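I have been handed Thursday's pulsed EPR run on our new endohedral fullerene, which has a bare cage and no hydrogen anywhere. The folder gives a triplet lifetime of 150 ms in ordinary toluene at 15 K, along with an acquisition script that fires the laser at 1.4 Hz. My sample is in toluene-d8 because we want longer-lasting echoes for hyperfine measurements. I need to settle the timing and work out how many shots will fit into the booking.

My first thought was to reuse the script, since the molecule has no hydrogens to exchange. But 150 ms means a total decay rate below 7 s⁻¹, and part of that can belong to the glass: 1/τ = k_intrinsic + k_matrix. Solvent C–H vibrations may take up the electronic energy more easily than C–D vibrations do. Losing even 1 or 2 s⁻¹ would be noticeable, so I should expect a longer lifetime and measure it before anything else.

For the booking, I will multiply the old value by 1.3 to 1.4, giving up to 210 ms. I want no more than 1% of triplets left at the next flash, so I put r = 0.01 into f ≤ 1/[τ ln(1/r)] and get about 1 Hz. That allows 3,600 shots an hour. The inherited setting would leave about 3% behind.

On the day, I will begin at a cautious 0.5 Hz and record echo intensity against delay after the flash out to 1.5 s, comfortably beyond five expected lifetimes. The early part reflects loss of spin polarization, so I will fit it separately. The slow decay of the thermalized, absorptive signal gives τ, as long as spin–lattice relaxation is much faster.

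Then I will recalculate f from that value and try half the resulting rate. Both the signal per shot and the fitted lifetime should stay put. If either moves, I will slow down and repeat.

My multiplier has very little evidence behind it, and the vibrational explanation is unproven. Oxygen or glass quality could also shift the decay. Before attributing anything to deuterium, I would need identically prepared tubes in both solvents, compared through Δk = 1/τ_H − 1/τ_D. Whatever I find, I will report the solvent, its isotopic composition and the temperature, and match them in any phosphorescence check.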